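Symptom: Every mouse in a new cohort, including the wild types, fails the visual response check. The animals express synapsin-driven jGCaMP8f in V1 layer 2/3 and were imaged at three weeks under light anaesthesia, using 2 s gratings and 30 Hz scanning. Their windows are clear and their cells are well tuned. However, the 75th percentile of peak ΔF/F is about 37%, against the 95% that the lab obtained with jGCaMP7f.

Multiply the old benchmark by 0.4, keeping the analysis unchanged. This predicts about 38%, so these scores look normal. Although jGCaMP8f responds more strongly to single spikes, its brief peaks slip between frames at 30 Hz, and it probably builds up less during spike trains. Lowering the benchmark only slightly would still fail healthy mice. For jGCaMP8m use about 0.85, and for jGCaMP8s about 1.9. These approximate factors rest on few animals, so set pass limits from your own healthy jGCaMP8f mice, and remeasure if the stimulus or frame rate changes.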